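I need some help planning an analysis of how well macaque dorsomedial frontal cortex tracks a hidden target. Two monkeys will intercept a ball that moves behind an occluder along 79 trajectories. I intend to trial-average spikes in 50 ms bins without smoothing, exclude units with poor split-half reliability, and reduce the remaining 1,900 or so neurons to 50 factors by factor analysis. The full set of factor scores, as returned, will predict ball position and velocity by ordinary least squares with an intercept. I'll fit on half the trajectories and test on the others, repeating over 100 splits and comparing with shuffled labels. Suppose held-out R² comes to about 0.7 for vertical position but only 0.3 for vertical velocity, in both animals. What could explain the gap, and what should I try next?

Let's first ask whether the factor axes could create the gap. They need not be orthonormal, but we use all 50 scores in unpenalised least squares. Any invertible rotation or rescaling is absorbed by the weights, leaving predictions identical, including on held-out trajectories. Rotation would matter only if we selected factors or penalised weights.

Could the reduction have discarded velocity? Factor analysis favours strong shared variation, so a weak velocity signal might fall outside our 50 dimensions. To explain the whole gap, those omitted dimensions would need to carry more decodable velocity variance than all the retained ones. That seems unlikely, though it is easy to check.

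Timing could matter more. Position changes smoothly, whereas vertical velocity reverses abruptly at any bounce, so a neural estimate that lags or blurs the reversal loses much more velocity R². Also, if the population mainly carries position, velocity is expressed in how activity changes between bins, which our single-bin decoder cannot directly see.

The likeliest reading is that vertical position really is more linearly accessible than velocity in this population at 50 ms resolution. That does not mean velocity is absent, particularly if 0.3 clearly beats the shuffle. Next we should decode from several neighbouring bins, or differentiate decoded position over roughly 200 ms, keeping whole trajectories held out. We should also separate visible, occluded and near-bounce periods, and try 100 factors. Improvement with temporal context would suggest that velocity is carried in the dynamics or masked by single-bin noise. Rotating the factors will change nothing.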